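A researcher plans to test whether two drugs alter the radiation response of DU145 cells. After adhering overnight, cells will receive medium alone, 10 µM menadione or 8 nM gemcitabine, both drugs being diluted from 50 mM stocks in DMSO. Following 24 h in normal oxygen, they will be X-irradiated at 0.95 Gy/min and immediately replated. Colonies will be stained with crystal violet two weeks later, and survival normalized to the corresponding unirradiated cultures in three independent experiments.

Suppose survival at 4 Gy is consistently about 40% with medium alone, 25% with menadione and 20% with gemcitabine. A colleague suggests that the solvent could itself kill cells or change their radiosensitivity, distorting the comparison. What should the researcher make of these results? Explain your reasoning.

The drug-treated cultures differ from the medium control in containing DMSO, so the first step is to calculate how much. Diluting 50 mM menadione to 10 µM is a 5,000-fold dilution, leaving 0.02% DMSO, or about 3 mM. Diluting gemcitabine to 8 nM is a 6.25-million-fold dilution, leaving 0.000016%, or about 2 µM, when the dilutions are made in medium.

Solvent toxicity generally requires concentrations of roughly 0.5 to 1% or more, far above either value. Any independent killing would also cancel, because each irradiated culture is normalized to an unirradiated one with the same treatment.

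A change in radiosensitivity would not cancel, since it appears only on irradiation. DMSO does scavenge hydroxyl radicals, but substantial protection of cells takes roughly hundreds of millimolar. At 3 mM it adds little to the cell's own scavenging capacity, and at 2 µM essentially nothing. Protection would also raise survival, whereas both drugs lower it, and the larger effect occurs with over a thousand times less solvent.

The cultures may also differ in their cell-cycle distribution after 24 h, particularly with gemcitabine. Normalization does not remove this, but such redistribution is a way in which a drug can alter radiation response, so it bears on the mechanism without undermining the comparison. Replating is immediate in every arm, so its timing introduces no further difference.

The researcher should therefore conclude that both pretreatments increase radiation-induced clonogenic killing of DU145 cells under these conditions. Survival at 4 Gy is reduced 1.6-fold by menadione and twofold by gemcitabine, beyond the killing caused by each drug alone. These are survival ratios at one dose, and dose enhancement factors would require full survival curves. A 0.02% DMSO arm would document the point, but the solvent is not a credible explanation, and the results stand without it.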